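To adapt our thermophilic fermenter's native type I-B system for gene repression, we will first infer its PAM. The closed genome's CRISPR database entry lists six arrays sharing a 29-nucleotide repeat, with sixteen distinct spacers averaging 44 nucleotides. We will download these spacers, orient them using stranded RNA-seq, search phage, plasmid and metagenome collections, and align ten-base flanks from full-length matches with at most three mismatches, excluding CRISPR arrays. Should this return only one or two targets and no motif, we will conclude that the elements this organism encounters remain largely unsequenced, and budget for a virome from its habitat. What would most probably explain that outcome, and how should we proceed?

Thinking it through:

My first expectation is undersampling. Most spacers lack database matches, so one or two targets from sixteen would be ordinary, and too few to define a motif. But could the targets already be sequenced and still escape this search?

Wrong orientation would not hide them, since searches cover both strands, and the RNA-seq should settle direction anyway. Ten-base flanks comfortably contain a type I PAM, and a closed genome makes missing assembly pieces unlikely.

The lengths bother me, though. Type I-B spacers usually run around 34 to 38 nucleotides, so 44 is long. Repeat plus spacer here totals 73, which also equals a 37-nucleotide repeat plus a 36-nucleotide spacer, a familiar I-B arrangement. An array finder can truncate a repeat whose edge varies, and with only about three spacers per array it has few copies to compare. Each downloaded spacer could therefore carry roughly eight bases of repeat. Those would contribute about six mismatches against a perfect protospacer, so the full-length filter would reject nearly every real target. Any survivor would have a displaced flank, potentially hiding the PAM inside the supposed match. Undersampling explains few hits, but this explains the odd lengths too, and a new virome would fail the same filter.

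I think misplaced repeat boundaries are the most probable explanation, although lengths alone cannot prove it. I would re-extract the arrays from the genome and align the whole units, looking for nearly conserved bases at the spacer ends and overlooked adjacent repeats. Then I would trim any repeat sequence and search again with local alignment, reading flanks from the corrected boundaries. The virome budget should wait. If verified spacers still yield no motif, a randomized PAM plasmid depletion assay would answer the question more directly.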